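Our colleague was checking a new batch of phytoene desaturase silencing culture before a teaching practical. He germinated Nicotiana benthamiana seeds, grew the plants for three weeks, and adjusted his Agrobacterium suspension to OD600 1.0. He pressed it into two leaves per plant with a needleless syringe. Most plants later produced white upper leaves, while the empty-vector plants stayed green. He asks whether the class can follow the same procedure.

The class can use it unchanged. An OD600 of 1.0 becomes a concern when germinated seeds lie in bacteria for many hours, because silencing under those conditions often peaks at less than half that density. His plants first met the bacteria at three weeks old, through a brief leaf infiltration, which is the very use for which 1.0 is customary. Nothing here calls for the dilution appropriate to a seed soak. Have the students infiltrate plants of the same age, retain the empty-vector controls, and score the new growth as usual.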